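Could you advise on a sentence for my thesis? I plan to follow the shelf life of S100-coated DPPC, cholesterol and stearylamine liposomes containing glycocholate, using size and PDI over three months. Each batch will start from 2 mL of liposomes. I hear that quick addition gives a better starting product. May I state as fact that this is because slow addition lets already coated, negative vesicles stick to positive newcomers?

Size and PDI are lower when these liposomes are added rapidly, although slow rates resemble one another and conceal this. You can state that firmly. Your explanation is only a possibility, since faster injection might just mix things better.

For the storage batches, inject each 2 mL over eight seconds into briskly stirred excess S100. Meet any lasting aggregation by trying weaker and stronger polymer solutions, because insufficient polymer causes clumps but more isn't always better. Write, "Liposomes were added at 250 µL/s to reduce size and PDI," and offer the mechanism as a suggestion.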